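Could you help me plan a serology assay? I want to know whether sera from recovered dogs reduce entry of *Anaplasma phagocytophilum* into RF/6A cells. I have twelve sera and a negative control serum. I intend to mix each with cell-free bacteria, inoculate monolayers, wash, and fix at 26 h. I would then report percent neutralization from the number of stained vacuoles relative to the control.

Your 26 h endpoint falls well after vacuoles begin releasing progeny, at about 18 h. Original vacuoles disappear and secondary ones form, so counts can run roughly fourfold low and no longer measure entry alone. Add 105 µM chloramphenicol at 16 h to all wells, including controls, and leave it until you fix at 24–26 h. Release depends on bacterial protein synthesis, so this holds the first round in place. The timing comes from one strain, so check when hourly supernatants from yours become infectious, and treat about two hours before that.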